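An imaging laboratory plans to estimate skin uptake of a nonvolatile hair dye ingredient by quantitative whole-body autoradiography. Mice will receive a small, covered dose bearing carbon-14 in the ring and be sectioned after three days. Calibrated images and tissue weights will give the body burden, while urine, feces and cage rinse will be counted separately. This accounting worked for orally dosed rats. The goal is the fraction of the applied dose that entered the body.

Every absorbed labelled atom either remains inside or has left. Let B be body burden, including gut contents but excluding dose-site skin, E be excreta plus rinse, and X be exhaled label. For dose D,

absorbed fraction = (B + E + X) / D.

Images and excreta supply only B + E, so they miss the share X / (B + E + X).

X depends on metabolism. Neither low volatility, ring labelling nor a negligible value in rats makes it zero in mice, and oral mouse values do not bound it. With small skin doses the share can be around one quarter, although the evidence is too sparse to supply a multiplier. Nor can X be found by subtraction, which also captures imaging error and handling losses.

It must therefore be collected before sectioning. Keep each mouse in a sealed, flow-through glass chamber vented through two iced isopropanol traps and then two iced 1 N NaOH traps. Change these at 4, 8, 12 and 24 hours, then daily, counting each separately to detect breakthrough. Their total is X. Without it, report (B + E) / D as a lower bound.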